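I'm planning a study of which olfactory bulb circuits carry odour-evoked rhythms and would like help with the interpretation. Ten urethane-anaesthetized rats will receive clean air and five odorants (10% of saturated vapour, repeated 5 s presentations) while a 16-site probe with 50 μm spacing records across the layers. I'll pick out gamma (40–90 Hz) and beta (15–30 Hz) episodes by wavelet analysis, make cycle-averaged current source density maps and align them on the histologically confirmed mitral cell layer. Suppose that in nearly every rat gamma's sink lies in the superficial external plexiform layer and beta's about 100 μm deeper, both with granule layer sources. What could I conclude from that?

A sink in the external plexiform layer with a source in the granule layer is the expected signature of granule cells being excited at their dendrodendritic synapses, with current returning through their deeper parts. Sink depth is informative because tufted cell lateral dendrites run mainly in the superficial part of that layer, and mitral cell lateral dendrites mainly in the deep part.

Could one set of synapses give two maps simply because membranes filter gamma more than beta? Filtering shortens the distance that current travels along a dendrite before leaving, so it mainly alters the spread and phase of the return source. The active sink stays anchored where the synaptic channels open. Overlap with return currents could nudge its apparent peak, but is unlikely to move it 100 μm, roughly half the layer's thickness, while both sources remain in the granule layer.

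The separation spans two recording intervals, and both rhythms are measured on the same probe, so any alignment error moves them together. Its recurrence in nearly every rat makes chance an unlikely explanation.

You could conclude that, under urethane, odour-evoked gamma and beta are carried mainly by dendrodendritic circuits in different sublayers. Gamma involves superficial input to granule cells, and beta deeper input. The anatomy points to tufted–granule circuits for gamma and mitral–granule circuits for beta, with those cell identities inferred from depth.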